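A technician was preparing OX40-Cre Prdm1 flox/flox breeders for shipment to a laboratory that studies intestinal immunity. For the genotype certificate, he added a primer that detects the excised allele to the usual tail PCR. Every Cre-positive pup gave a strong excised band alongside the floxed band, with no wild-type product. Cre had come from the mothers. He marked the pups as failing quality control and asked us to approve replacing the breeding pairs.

Rejecting these pups would probably throw away correctly bred mice. OX40-Cre is active in normal epidermis and hair follicles as well as T cells, and a tail tip contains plenty of epidermis. Keratinocytes can supply the excised band while dermis and cartilage supply the intact one. That pattern is inferred from where the driver recombines, so he should verify it.

He should run the same PCR on sorted B cells, which should be unrecombined, and on Cre-negative littermates. A mouse that inherited an excised allele will show it strongly in B cells too. If both checks are clean, the pups can ship. Sorted keratinocytes will confirm where the band comes from. Breeding should continue with one maternal Cre copy, because recombination in the male germline is frequent.

The certificate should describe the animals as presumed combined T cell and keratinocyte knockouts. Any skin work will need their marrow or T cells transferred into Cre-negative hosts. Most other organs are unmapped, so the recipients should examine a Cre reporter in gut sections before interpreting their experiments.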